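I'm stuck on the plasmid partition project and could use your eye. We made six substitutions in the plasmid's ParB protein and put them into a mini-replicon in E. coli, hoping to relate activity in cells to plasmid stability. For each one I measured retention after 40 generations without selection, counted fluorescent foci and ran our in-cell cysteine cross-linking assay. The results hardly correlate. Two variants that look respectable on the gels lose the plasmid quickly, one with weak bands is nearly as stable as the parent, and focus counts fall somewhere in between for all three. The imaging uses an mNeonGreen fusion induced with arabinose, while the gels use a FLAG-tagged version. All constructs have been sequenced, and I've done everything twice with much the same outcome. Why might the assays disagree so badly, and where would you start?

My best bet is that you're comparing different proteins at different doses. The imaging and gels use different tags, and the arabinose fusion probably isn't expressed at the level found in the stability test. Too much ParB can destabilise a plasmid just as too little can, and a tag can tip a marginal mutant over the edge.

I'd start with the parent and the three discordant variants, and check these in order:

1. Expression and tags may differ in their effects. Blot each version under its assay conditions, ideally with anti-ParB, and measure retention with the exact imaging and cross-linking constructs, including the cysteine. If the ranking changes, the constructs are responsible. Put one functional tagged version under the native promoter on the mini-replicon, which also avoids patchy arabinose induction.

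2. The assays may be reporting different steps. A variant can close its clamp and form foci yet fail to work with ParA, which would explain good bands with poor retention. Look at focus position, since failed partition tends to leave plasmids clustered or at the poles. Counts alone mix up copy number, clustering and brightness.

3. Band strength may not track activity. A substitution can shift the cysteines, so a working protein cross-links poorly. Also, a cysteine at the N-terminal gate reports closure, which needn't follow loading. In B. subtilis, working ParB seems to be mostly open, while hydrolysis-defective ParB stays closed even off DNA. Yours may differ, so quantify dimer as a fraction of total ParB, with and without parS, and try a second cysteine position. Use ChIP-qPCR to compare how much is on the plasmid.

4. Copy number or growth cost may be distorting retention. Compare plasmid to chromosome by qPCR and measure doubling times. Sample every ten generations to get a loss rate, since small differences compound over 40.

For the next run, split one culture per variant between all three assays, with the parent and a partition-defective control alongside. If the disagreement survives matched constructs and levels, believe it and test the two unstable variants for ParA interaction or ATPase stimulation. They could be separation-of-function mutants, and the most interesting ones you have.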